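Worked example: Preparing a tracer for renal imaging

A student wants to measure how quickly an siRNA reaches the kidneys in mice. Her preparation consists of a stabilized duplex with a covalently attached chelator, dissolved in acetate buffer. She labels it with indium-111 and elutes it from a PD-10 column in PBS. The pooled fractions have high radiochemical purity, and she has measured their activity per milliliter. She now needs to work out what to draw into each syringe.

She can calculate directly from the pool. Injection volume equals the desired activity divided by the pool's activity per milliliter, corrected for decay to the time of injection.

Desalting into PBS calls for more care when siRNA is held in nanoparticles by attraction to a polycation. Those assemblies can form micron-sized aggregates during purification, so they are filtered and the dose is calculated from the filtrate. Her tracer, however, is a soluble molecule with no polycation carrier, and there are no such assemblies to clump. She proceeds with her usual sterile preparation and volume limits.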